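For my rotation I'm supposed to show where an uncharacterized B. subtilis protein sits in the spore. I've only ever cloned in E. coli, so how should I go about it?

Fuse it to GFP and integrate the construct into the chromosome. The cloning still happens in E. coli, and B. subtilis takes up DNA readily. Allow about a month.

1. Check SubtiWiki for expression. SigE or SigK control suggests the coat or cortex, while SigF or SigG suggests the core or inner membrane.
2. Clone the gene with its promoter (usually about 300 bp upstream of the gene or operon), a short linker and C-terminal monomeric GFP into an amyE vector such as pDG1662.
3. Linearize it, transform competent 168 or PY79, and select on 5 µg/mL chloramphenicol. Confirm by PCR and loss of the halo on iodine-stained starch plates.
4. Sporulate in Difco sporulation medium at 37 °C with vigorous shaking. Sample around 3, 5, 7 and 24 hours after exponential growth ends.
5. Image on 1% agarose pads at 100x, using phase contrast and GFP. Always include the untagged parent, because spores autofluoresce.

A ring or caps suggests a surrounding layer, while a filled center suggests the core. To identify the layer, compare with a known coat protein tagged in red, or test cotE and safA mutants, which disrupt the outer and inner coat respectively.

If you see nothing, blot for GFP and try an N-terminal tag. Ask for a working coat GFP strain now, so you can practice while cloning.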